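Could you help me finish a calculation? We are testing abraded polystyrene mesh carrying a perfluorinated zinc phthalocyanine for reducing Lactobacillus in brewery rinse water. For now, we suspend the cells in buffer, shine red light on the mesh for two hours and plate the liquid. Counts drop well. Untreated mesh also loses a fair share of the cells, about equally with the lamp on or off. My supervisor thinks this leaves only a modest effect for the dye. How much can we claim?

You may be able to claim nearly all of it. Equal losses on untreated mesh in light and darkness suggest adhesion to the abraded plastic. Your treated mesh presents a different surface, and hydrophobic fluorinated coatings can almost eliminate such losses. Taking off the untreated value would then erase real killing.

1. Repeat the experiment with treated mesh in the dark alongside your three existing conditions. Use at least three replicates, with matching abrasion, mesh loading, aeration, temperature and timing.
2. Convert each result to L = log10(count before / count after).
3. Assuming the losses act independently, calculate the dye's effect as (treated lit L − treated dark L) − (untreated lit L − untreated dark L).
4. If treated mesh barely changes the count in darkness and the untreated pair still agree, claim the whole drop. List the untreated loss separately.
5. If the treated dark loss is appreciable, or you need to exclude light-induced attachment, detach and plate the bound cells and compare total survivors.

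Support for the adhesion effect comes only from liquid counts with one E. coli strain and one coating, so let your own dark run decide.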